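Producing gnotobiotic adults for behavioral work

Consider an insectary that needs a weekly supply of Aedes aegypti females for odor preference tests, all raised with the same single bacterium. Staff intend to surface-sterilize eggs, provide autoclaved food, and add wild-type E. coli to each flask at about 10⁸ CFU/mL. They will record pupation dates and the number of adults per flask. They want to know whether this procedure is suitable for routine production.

Inoculate every flask with the wild type at the planned density, and keep that density the same from week to week. About 10⁸ CFU/mL supports normal larval development, which is what a production colony requires.

The choice would need more thought if the aim were to learn whether a bacterial gene helps the host. At this density, E. coli knockouts in fatty acid β-oxidation yield as many adults as wild type, although they yield fewer from a sparse start. Experiments that judge metabolic mutants therefore need a low, verified inoculum alongside the high one. The insectary, however, uses only wild-type bacteria and draws no conclusion about any pathway. A second dose would add work without informing its decision.

Ordinary quality control is sufficient. Plate the suspension to confirm its concentration and purity, keep larval numbers and rations equal among flasks, and hold some larvae uninoculated to check the egg sterilization. Use the pupation and emergence records to follow consistency between batches. With those checks in place, the insectary should adopt the heavy inoculum as its standard.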